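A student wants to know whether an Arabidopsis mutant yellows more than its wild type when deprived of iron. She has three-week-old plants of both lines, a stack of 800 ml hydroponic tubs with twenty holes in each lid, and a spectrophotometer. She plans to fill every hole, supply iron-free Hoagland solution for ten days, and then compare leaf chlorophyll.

She should plant only two holes per tub. A full tub might be expected to exhaust trace iron sooner, yet crowded plants stay greener. Iron starvation induces IRT1, which also admits manganese and zinc, and NRAMP1, which admits manganese. The accumulating metals appear to cause part of the yellowing, and neighbours must share them:

Supply per plant = concentration × solution volume ÷ plant number.

Twenty plants therefore each receive a tenth of what two would. Allow 400 ml per plant for strong chlorosis, or 100 ml for clear symptoms where space is short, and replicate with additional tubs. Keep manganese and zinc at full Hoagland strength and sulphate sufficient. Both lines need the same volume per plant and renewal schedule, or a difference in metal supply could pass for a genetic effect.

Measure chlorophyll per unit area in leaves formed during treatment, alongside iron-fed controls at equal density. Because the evidence is limited to one accession under short days, first try several densities to establish the size of the effect locally.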